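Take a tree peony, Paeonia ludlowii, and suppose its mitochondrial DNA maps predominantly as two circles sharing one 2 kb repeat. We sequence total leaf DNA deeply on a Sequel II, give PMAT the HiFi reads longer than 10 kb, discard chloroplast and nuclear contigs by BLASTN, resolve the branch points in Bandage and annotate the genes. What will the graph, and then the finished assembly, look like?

An assembler collapses identical repeat copies into one node. Each circle here consists of a unique stretch plus the shared 2 kb sequence, so both ends of each unique contig attach to that node. The connections alone permit two readings: two separate circles, or one large circle passing through the repeat twice.

A false join at this branch is the main concern, but the reads are more than five times the repeat's length. Many will cross it with kilobases of unique sequence on both sides, directly showing which flanks belong together. An unsupported join or spurious segment would have to survive deep, highly accurate coverage, which is unlikely provided the choice in Bandage follows the spanning reads. Mapping the reads back would expose one as a coverage gap or a cluster of clipped alignments.

BLASTN filtering could also remove real mitochondrial sequence of plastid origin. Such insertions are usually shorter than these reads and sit within long contigs at mitochondrial depth, whereas true chloroplast contigs are typically much deeper and nuclear ones much shallower. Loss is therefore unlikely unless whole contigs are discarded for short local matches.

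The cleaned graph should be a figure of eight, essentially three contigs: two long unique loops meeting at a 2 kb node. That node's depth should be about the sum of the loop depths, or roughly double if the circles are equally abundant. Duplicating it and following the dominant read paths will give two closed circular chromosomes, each with one repeat copy and continuous, fairly even read coverage. The usual angiosperm mitochondrial genes will be divided between them, with any gene inside the repeat appearing on both. A minority of spanning reads may support the fused circle, reflecting recombination across the repeat, but the finished assembly is properly reported as two circles.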